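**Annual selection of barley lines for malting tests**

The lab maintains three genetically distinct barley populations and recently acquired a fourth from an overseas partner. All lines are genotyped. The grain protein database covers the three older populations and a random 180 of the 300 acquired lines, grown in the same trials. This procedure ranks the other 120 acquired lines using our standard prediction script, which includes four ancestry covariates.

1. Confirm that the candidates' own population has phenotypes in training, because this determines which validation is appropriate. When it has none, fixed population factors or principal components can harm its internal ranking without random cross-validation showing it. Here 180 randomly chosen lines represent it, so proceed normally.
2. Adjust protein values for trial and block, so that field differences are not credited to genes.
3. Run the standard genomic BLUP with its four fixed components and a relationship matrix covering all lines. The candidates' ancestry is well sampled, so the slopes need not extrapolate to a new population.
4. Validate with random folds, correlating predictions with protein among the acquired lines. This matches the real job of predicting untested members of a tested population.
5. Rank on the random genetic value plus the fitted component terms, since both carry genetic differences.
6. Run an intercept-only model on the same folds as a quick check, because labs report varying effects of structure terms. Expect a near tie, and keep the standard script if you get one.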